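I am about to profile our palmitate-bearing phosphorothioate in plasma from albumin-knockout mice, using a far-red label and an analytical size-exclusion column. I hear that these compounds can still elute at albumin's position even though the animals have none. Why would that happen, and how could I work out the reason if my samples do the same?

The peak can indeed persist, but its cause is unsettled. Scarce, tight binders of the oligonucleotide itself, such as histidine-rich glycoprotein, are one possibility. Abundant, weaker binders such as transferrin are another. Knockout plasma also contains about twice as much of nearly every other protein, which may contribute.

Measure candidate affinities with and without palmitate, and rank them by binding-site concentration over Kd, using knockout concentrations. Run normal and knockout plasma together, checking that albumin is absent and the peak differs from free probe. Then selectively deplete and restore the leading candidates before crediting any of them.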